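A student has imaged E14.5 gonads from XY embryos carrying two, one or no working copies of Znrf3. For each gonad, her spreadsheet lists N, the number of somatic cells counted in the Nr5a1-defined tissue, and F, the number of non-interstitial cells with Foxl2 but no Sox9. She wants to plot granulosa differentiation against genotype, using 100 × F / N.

That ratio would credit the null gonads with too many granulosa cells. A nucleus enters F whenever it has the right staining, so F = G + S + U, where G counts granulosa cells, and S and U count supporting-like cells and uncommitted precursors that stain the same way. Without Znrf3, supporting-like cells expand and feminise while G stays modest. Trimming away the rete is unlikely to eliminate S, because these cells apparently reach the poles.

Estimating S therefore requires their marker, Pax8. Co-stain, recount across the poles, centre and mesonephric border, and let P be the Pax8-positive cells within F. Supporting-like cells with the most Foxl2 have the least Pax8, so P must include everything above negative-control background.

The candidate granulosa percentage is then 100 × (F − P) / N. Plot it beside 100 × F / N.

However, F − P equals G only if P = S + U. Undetected supporting-like cells and precursors remain, while other Pax8-expressing cells get subtracted. This unvalidated estimate is thus no strict bound. Establishing G requires clustering single-cell transcriptomes from individual gonads with matched XX and XY controls.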